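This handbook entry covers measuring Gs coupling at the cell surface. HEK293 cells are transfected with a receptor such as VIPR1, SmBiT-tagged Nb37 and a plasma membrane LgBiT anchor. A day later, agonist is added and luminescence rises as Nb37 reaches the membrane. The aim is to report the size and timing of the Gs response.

1. Suspend the cells in assay buffer with 5 µM coelenterazine-h and divide them in two. Give one half **1 µM YM-254890**, a Gq/11 inhibitor, and the other matched 0.1% DMSO. Nb37 also reports Gq/11 activation, and VIPR1 activates both families, so the untreated response overstates Gs.
2. Incubate 100 µL per well for **30 minutes at 37°C, and leave the inhibitor in**, so that the block lasts through the read.
3. Read a 5-minute baseline, add agonist or vehicle to wells from each half, and read for 30 minutes. Vehicle corrects for drift, but cannot reveal the Gq/11 signal, which needs agonist.
4. Divide each well by its mean baseline to correct for brightness, then subtract the matching vehicle mean from the agonist mean. **Report the inhibited response as Gs.**
5. Overlay both traces before integrating, because the brief Gq/11 signal mainly distorts early peaks. Their difference only estimates that signal, since the pathways may interact.

The evidence covers just two overexpressed receptors in HEK293 cells, so run both halves for every receptor and compartment.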